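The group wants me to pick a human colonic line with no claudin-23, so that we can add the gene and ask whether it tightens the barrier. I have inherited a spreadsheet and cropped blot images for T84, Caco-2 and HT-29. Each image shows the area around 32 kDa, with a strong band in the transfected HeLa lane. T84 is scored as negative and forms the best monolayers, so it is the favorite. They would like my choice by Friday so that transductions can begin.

The whole experiment depends on that negative score, and these crops cannot support it. Native claudin-23 in T84 can run at about 130 kDa, probably in an assembly that SDS fails to separate, even though the HeLa product runs at 32 kDa. We might add the gene to cells that already have plenty, see little change in resistance, and wrongly decide that it does nothing for the barrier.

I will ask for the uncropped scans today. An upper band would only be a candidate, though, so choosing a host requires the following work.

1. I will grow each line to the confluence and maturity planned for the barrier assay, keeping these matched across lanes. Young cultures could look negative simply because expression increases with differentiation.
2. For each line, I will prepare a non-silencing control and two separate knockdowns, and verify the loss of transcript.
3. I will separate and transfer proteins from roughly 15 to 250 kDa and probe intact membranes. I anticipate signal near 130 kDa, but that expectation rests on one line and one antibody, so each line needs its own check.
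4. I will run claudin-null cells expressing single claudins to check what the antibody recognizes, without using them to dictate the native position.
5. I will count any band reduced by both knockdowns and look for a matching loss of junctional staining. Bands unaffected by effective depletion are probably unrelated.
6. I will rebuild the spreadsheet from the validated bands, listing intensity, observed mass, and lysis, reduction and heating conditions. A 130 kDa band is about four monomers by mass, but I will enter it only as consistent with an SDS-stable oligomer.

On Friday I will recommend holding the transductions until this is done. If T84 proves positive, depleting its claudin-23 and measuring resistance is the more direct test, and I will already have the cells for it.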